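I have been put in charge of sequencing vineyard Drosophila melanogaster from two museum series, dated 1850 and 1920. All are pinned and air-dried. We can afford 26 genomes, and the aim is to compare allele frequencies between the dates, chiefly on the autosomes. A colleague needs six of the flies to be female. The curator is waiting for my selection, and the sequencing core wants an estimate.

I should fill all twenty free places with males and put most of the contingency behind the six females. Picking the plumpest flies would maximise the DNA they had when alive, but preservation looks like the better guide to what is left. A large fly possibly spends longer decomposing before it dries out. A 1 mg male can be enough even from 1850.

At one third to one half, six females mean two or three weak libraries. At a cautious one tenth, twenty males mean two. I will cost five top-ups, three for females, with the 1850 females my biggest worry. Having one X at half depth in males is acceptable for our question.

Those rates are shaky, and other groups' findings vary. I will run everything shallowly, compare autosomal quality by sex within each series so that age cannot confuse things, and shift reads according to insert length, mapped fraction and duplication.

Anything finishing below 10× or 80% breadth gets more reads if unique molecules remain. Failing that, I will take its most frequent base per site and count one allele.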